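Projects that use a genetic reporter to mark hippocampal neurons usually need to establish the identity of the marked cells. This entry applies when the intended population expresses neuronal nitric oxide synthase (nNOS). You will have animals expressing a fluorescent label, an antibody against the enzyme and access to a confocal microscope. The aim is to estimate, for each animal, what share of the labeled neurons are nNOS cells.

1. Reduce fixative strength as well as time. Use 1% paraformaldehyde in 0.1 M phosphate buffer (pH 7.4), with no exposure to 4%, even during perfusion. The customary 4% probably masks epitopes and can roughly halve apparent overlap.
2. Try fresh blocks for one, two and four hours at 4°C, as the best duration is unsettled. Keep the briefest treatment that preserves reporter and morphology to the center.
3. Include separate 4% tissue in the staining batch. Evidence for the gain is limited, and a few bright cells cannot show that weak ones are detectable.
4. Rinse promptly, cryoprotect, freeze and section at about 50 µm, because the tissue is too soft to cut unsupported.
5. Match stimulation history across animals, since activation may increase staining.
6. Confirm overlap in thin optical planes, because light fixation also reveals nNOS in neighboring pyramidal cells. Never use those cells as negative controls.
7. State the fixation and each animal's value of 100 × double-positive somata / reporter-positive somata. Inspect processes too, since cells stained only there make this figure a minimum.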